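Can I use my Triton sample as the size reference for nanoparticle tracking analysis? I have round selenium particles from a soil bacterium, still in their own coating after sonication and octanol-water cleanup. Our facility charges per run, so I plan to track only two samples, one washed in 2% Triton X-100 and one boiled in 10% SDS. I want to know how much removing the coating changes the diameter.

Both of your samples have seen detergent, so neither is a baseline. Although Triton leaves more of the lipid-rich cap behind, it can aggregate these particles more than boiling SDS. Tracking infers size from diffusion, so a cluster registers as one large particle, and SDS could falsely appear to shrink them.

Pay for untreated runs. Across three independent batches, in triplicate, compare them with Triton (27°C, 20 minutes) and with SDS boiled for 0, 10 and 30 minutes, all washed twice in water. You need that series because SDS sometimes leaves size unchanged and sometimes increases it with cap loss, an unexplained conflict even within a strain. Collect size distributions and zeta potentials in water, and look for clusters across several electron micrographs.

Tracking cannot tell you what came off. Separately assay lipid, protein and carbohydrate on resuspended pellets, with selenium-matched sugar standards. Normalize to dry mass and calculate removal as 1 − treated/untreated.

Labs disagree on these effects, so let your own comparison decide the ranking.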